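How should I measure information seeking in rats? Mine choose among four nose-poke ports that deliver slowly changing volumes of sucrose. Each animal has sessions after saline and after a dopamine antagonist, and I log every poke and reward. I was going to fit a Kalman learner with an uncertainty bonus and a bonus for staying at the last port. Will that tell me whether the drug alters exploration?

A rat's pokes reflect learned value, curiosity and habits that can build over many trials regardless of sucrose. Your stay bonus reaches back just one trial. Older habit favours recently visited, well-known ports, so it gets scored as dislike of uncertainty. If the antagonist reduces both habit and exploration, you may see no effect.

Replace that bonus with a fading record of all pokes. Zero H each session, and after each poke update every port:

H_i ← H_i + α(1[poked i] − H_i), with 0 < α < 1.

Predict the next poke with P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], keeping your Kalman means μ. Fit hierarchically, letting the drug shift β, exploration φ and, crucially, both habit strength ρ and logit α.

For U, try the number of different ports visited since port i, giving unvisited ports 3. This can predict at least as well as Kalman uncertainty, so cross-validate both, with each repetition term.

The masking evidence is tentative and comes from humans. Check your rats by regressing pokes on several lags of choices and rewards. Choice effects beyond lag one support the longer memory.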